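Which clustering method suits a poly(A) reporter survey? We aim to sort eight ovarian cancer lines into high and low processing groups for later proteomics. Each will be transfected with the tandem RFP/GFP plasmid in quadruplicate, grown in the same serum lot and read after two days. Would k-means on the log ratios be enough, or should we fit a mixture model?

Best answer. Either method needs the spacing between lines to be real, and yours will be measured on free plasmid. Genes read outside the genome can draw distinct cell types together, for reasons nobody has pinned down. Your groups could merge, or be divided largely by noise, sending the wrong lines to proteomics. Evidence is sparse, and no rescaling is known to undo this.

Change the input first. Even a transient poly(A) reporter that tracks site strength and inhibition can blur differences between lines, which piggyBac integration can recover. Make three pools per line for the reporter and for a control lacking the proximal site, and select for about two weeks. Plot control-subtracted log2(RFP/GFP) for every pool, choose lines from the well-separated extremes, and verify their order with an endogenous isoform panel.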